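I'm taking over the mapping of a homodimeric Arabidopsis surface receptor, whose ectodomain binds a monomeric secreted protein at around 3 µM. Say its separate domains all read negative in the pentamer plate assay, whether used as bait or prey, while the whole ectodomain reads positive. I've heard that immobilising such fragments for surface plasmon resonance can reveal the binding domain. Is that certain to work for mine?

No, I can't count on it. A plate-negative domain retaining roughly full affinity on a chip is known for one receptor, Semaphorin-7A, with a monomeric partner. Still, that means blank wells can hide the right domain, and I can look without knowing why they were blank. I should do so before building dimers or proposing a composite site.

I'll put about 150 response units of biotinylated tag in a streptavidin reference cell. The domains and whole ectodomain each get their own cell, loaded to reference capture × construct mass / reference mass. The secreted protein goes through gel filtration and straight over these surfaces at 0.3 to 30 µM, with regeneration between cycles and matching duplicates.

Fitting the corrected plateaus to R = Rmax × C / (KD + C), with C the injected concentration, gives me the maximum response and the affinity.

Should nothing bind, I'll troubleshoot the assay. Should just the ectodomain bind, higher fragment density and a folding assessment come first, then neighbouring pairs or forced dimers. Any domain that saturates with about the ectodomain's affinity gets the site assignment.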